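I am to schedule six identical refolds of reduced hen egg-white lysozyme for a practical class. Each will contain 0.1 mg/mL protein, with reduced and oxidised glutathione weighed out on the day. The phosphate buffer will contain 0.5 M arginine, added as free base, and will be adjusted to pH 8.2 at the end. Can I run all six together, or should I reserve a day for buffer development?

Stale glutathione would be my first worry, but it will be freshly prepared.

I do notice that I will be neutralising an additive, and so giving up anything its alkalinity might contribute. With a certain chitinase that matters: arginine free base takes dilute phosphate to pH 10–10.5, and correcting it brings on aggregation, probably by weakening charge repulsion and slowing disulfide exchange.

For me to suffer that loss, my protein would have to depend on the high pH. Hen lysozyme is a textbook example of good refolding near pH 8 with arginine and a glutathione pair. Its pI is also about 11, so a more alkaline buffer would reduce its net charge.

I need no development day. I will make one batch of buffer, add the glutathione just before use, finish at pH 8.2, and run all six refolds together.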